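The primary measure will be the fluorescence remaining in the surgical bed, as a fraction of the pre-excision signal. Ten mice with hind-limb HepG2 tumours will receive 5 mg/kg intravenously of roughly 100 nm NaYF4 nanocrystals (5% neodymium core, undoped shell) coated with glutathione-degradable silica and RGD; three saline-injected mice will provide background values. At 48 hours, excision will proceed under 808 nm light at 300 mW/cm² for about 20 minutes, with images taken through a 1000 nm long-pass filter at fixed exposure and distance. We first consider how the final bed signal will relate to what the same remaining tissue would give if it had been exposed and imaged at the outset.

My first thought is the light dose, since 300 mW/cm² for 20 minutes delivers 360 J/cm². Fluorescence-guided surgery grew up around organic dyes such as indocyanine green, and comparing early and late images assumes that the emitter survives the interval. With such a dye, I would worry that bleaching could make residual tumour look removed. Here, though, the emission near 1060 nm comes from shielded 4f transitions of neodymium ions in an inorganic crystal. There is no conjugated structure to oxidise, and these crystals tolerate far higher intensities. I expect negligible bleaching.

Next I wonder whether the particles' surroundings could change their brightness. Glutathione degrades the silica, but the undoped NaYF4 shell still separates the neodymium from water and other quenchers. Any degradation or clearance has also had 48 hours to proceed, and another 20 minutes adds less than 1% to that time. A substantial loss would require a sudden acceleration, for which I see no cause.

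I also consider heating. Water absorbs weakly at 808 nm, and this irradiance is close to the usual skin exposure limit of roughly 330 mW/cm². I would roughly expect a few degrees of warming, which should change the integrated neodymium emission by a few percent at most. That is much too little to make a tumour remnant disappear.

I therefore expect the final bed signal to be essentially the same as that tissue would have given if exposed and imaged at the outset, with the bed cleared of pooled blood and the geometry maintained. No bleaching correction is needed. After subtracting the saline background, a fall in signal can be read as removal of labelled tissue, although the fraction remaining is not an exact tumour mass fraction because deeper tissue is attenuated in the pre-excision image.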